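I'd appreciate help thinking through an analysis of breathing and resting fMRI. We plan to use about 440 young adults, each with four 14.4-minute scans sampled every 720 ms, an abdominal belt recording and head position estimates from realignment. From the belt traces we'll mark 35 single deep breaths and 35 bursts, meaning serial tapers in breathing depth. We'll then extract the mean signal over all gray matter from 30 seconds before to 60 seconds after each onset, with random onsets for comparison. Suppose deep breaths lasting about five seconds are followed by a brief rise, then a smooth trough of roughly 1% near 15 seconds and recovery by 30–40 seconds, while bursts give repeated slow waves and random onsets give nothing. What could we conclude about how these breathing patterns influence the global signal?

My first thought is that a deep breath moves the head, and movement changes image intensity, so I need to ask whether motion could produce this waveform. Displacement and the field shifts from chest expansion act during the breath, and spin-history effects fade within a few seconds. A lasting change of position would tend to leave a step. Here the breath ends at about five seconds, yet the signal reaches its trough ten seconds later and recovers smoothly over another twenty or so. Motion would have to deliver a delayed, consistently negative 1% change across gray matter, although many of its local effects cancel in that average. It could contribute to the early rise, but it is a poor explanation for the trough. Plotting the realignment estimates over the same windows should show that separation.

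Blood gases fit the timing well. A deep breath lowers arterial carbon dioxide, cerebral vessels constrict after a delay, and the BOLD signal falls until carbon dioxide and flow recover. Repeated tapers in depth would drive that response repeatedly, producing slow waves. The flat random-onset average shows that the extraction itself is not creating these shapes.

I also wonder about arousal, since sighs and waxing and waning breathing can accompany changes in alertness. Neural activity may contribute some signal, but to displace the respiratory explanation it would have to supply most of a response whose size, sign and delay are already what ventilation should produce. That seems unlikely.

I would conclude that the two patterns produce distinct, substantial global signal changes: a brief rise and a trough resolving over 30–40 seconds after a deep breath, and repeated slow modulation during bursts. The likeliest cause is altered cerebral blood flow through carbon dioxide, although that mediator is inferred because the belt does not measure it. Censoring only the frames with movement would leave most of these effects in the data.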